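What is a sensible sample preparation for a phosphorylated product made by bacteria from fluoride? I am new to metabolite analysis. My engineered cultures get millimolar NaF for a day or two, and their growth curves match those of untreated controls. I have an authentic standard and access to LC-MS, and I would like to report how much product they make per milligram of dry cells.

Most people extract a washed pellet and discard the medium, which here could mean discarding most of the product. That routine assumes intact membranes keep charged compounds inside. Fluoride can make some cells leaky without changing your growth curve, and anything released has days to accumulate.

Keep the medium, wash and pellet, starting before fluoride and repeating near 2, 24 and 48 hours. Make standards in blank spent medium, including submicromolar levels. Spike each fraction before processing to find its recovery.

Each amount equals concentration × volume ÷ recovery. Scale all three to one culture volume, add them, and divide by dry weight. That is the number to report, along with the proportion in the medium.

To check membranes, compare density-normalized propidium iodide staining after a day with NaF, equimolar NaCl or neither, including a nonproducing strain.

For 5′-FDRP in *Pseudomonas putida*, expect the medium to dominate. The evidence is limited to that pairing and does not separate leakage from export, so let your own fractions establish the split.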